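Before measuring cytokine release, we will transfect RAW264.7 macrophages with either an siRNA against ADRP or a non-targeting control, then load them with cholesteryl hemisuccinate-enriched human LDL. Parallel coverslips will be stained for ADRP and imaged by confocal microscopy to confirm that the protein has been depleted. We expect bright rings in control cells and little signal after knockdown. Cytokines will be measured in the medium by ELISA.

ADRP staining needs extra care in this model when rings are interpreted as cytosolic droplets. They form even though the lipid is probably stored largely in endolysosomes, so droplet counts may be inflated. Laboratories' results differ, and anyone making such counts should check their cells by co-staining ADRP, LAMP-2 and Bodipy.

Our stain asks only whether the protein is gone. That answer does not depend on which compartment contains the lipid, so the standard knockdown analysis is appropriate.

Both groups will be loaded, fixed, permeabilized and imaged identically, with settings that avoid saturation in control cells. We will outline cells independently of the ADRP channel, measure whole-cell ADRP intensity, and subtract the background from coverslips lacking primary antibody. For each independent transfection, percent depletion will be calculated as 100 × (1 − mean knockdown intensity ÷ mean control intensity).

We will describe the result as loss of ADRP protein. Transfections that meet our preset depletion criterion will proceed to the cytokine comparison, with no LAMP-2 stain required.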